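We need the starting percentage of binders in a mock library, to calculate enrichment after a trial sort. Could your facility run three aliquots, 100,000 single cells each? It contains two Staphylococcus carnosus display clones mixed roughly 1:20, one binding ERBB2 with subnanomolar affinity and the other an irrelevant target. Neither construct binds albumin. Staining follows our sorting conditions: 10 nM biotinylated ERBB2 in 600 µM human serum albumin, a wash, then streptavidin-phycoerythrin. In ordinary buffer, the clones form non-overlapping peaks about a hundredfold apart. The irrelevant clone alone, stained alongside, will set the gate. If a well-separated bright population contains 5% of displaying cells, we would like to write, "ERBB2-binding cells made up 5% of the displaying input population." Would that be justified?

I need the bright fraction to match the fraction of ERBB2-binding cells, so what could hide binders or light up the other clone?

The albumin is the main change from ordinary buffer. At 600 µM, it is in 60,000-fold excess over ERBB2, so even weak binding to a displayed protein could compete. But neither construct binds albumin, which closes that route. Albumin could also carry free biotin, but the wash comes before streptavidin-phycoerythrin, leaving little to block it. Any modest dimming from carryover or viscosity would move the peak without changing its membership. Starting from a hundredfold gap, even a severalfold loss leaves the same cells positive.

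Could ERBB2 run out or wash off? At 10 nM, it is more than ten times the dissociation constant, giving over 90% occupancy at equilibrium. Depletion or dissociation would dim the binders together, and a loss large enough to affect the count would spoil the separation on which the claim is conditional.

Biotinylated ERBB2 or the streptavidin conjugate might stick to the bacterial surface. The irrelevant clone shares that surface and is stained alongside, so the gate accounts for this. Staphylococci also cluster, which could make mixed clumps score as bright, but the request specifies single cells.

That leaves the denominator. Cells displaying nothing would be dark whichever clone they came from, so the bright fraction need not equal the mixing ratio. However, both the proposed measurement and the sentence refer to displaying cells, so they describe the same population. A nominal 1:20 mixture predicts about 4.8%, which is consistent.

Each aliquot should give roughly 5,000 positive events, for a counting error near 0.07 percentage points. Three aliquots will show the handling variation, and using the sorting conditions makes this the relevant baseline for enrichment.

None of these effects undermines the count. I would run the three aliquots as planned, and if a well-separated bright population contains 5% of displaying cells, the sentence is justified as written.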